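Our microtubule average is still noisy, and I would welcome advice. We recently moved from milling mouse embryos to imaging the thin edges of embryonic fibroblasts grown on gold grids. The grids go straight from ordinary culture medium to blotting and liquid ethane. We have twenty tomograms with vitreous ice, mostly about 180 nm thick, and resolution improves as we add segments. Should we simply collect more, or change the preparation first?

Your cells are frozen in ordinary medium, with no added cryoprotectant. Moving to a smaller specimen can cost contrast needlessly when a DMSO and ethylene glycol dose meant for whole embryos comes along with it. In that case, you would reduce the dose to the lowest that still vitrifies. You have nothing to reduce and your ice is good, so keep the preparation and collect more.

To size the session, first check tilt-series alignment, CTF estimates and microtubule polarity, and sort by protofilament number. Then refine random subsets of increasing size, keeping each microtubule within one half-set. Graph 1/d² against ln N, with d the resolution and N the number of segments. Extend the fitted line to the resolution you want, and divide that count by your usable segments per tomogram.

Book somewhat more time than this suggests, since a long extrapolation is uncertain. Favour the thinnest edges, and update the graph as data arrive to see whether the improvement continues.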